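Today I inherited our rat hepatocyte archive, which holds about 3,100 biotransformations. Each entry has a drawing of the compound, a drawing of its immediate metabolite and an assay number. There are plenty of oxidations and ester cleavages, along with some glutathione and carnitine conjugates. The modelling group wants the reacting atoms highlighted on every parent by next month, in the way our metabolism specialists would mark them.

Any atom mapper looks adequate at first, but these entries contain no co-reactants. RXNMapper may fill a newly added position with an atom already in the parent, creating false bond changes. That probably explains why it loses close to 20 points of exact agreement against maximum common substructure (MCS) alignment and gives about three times as many partly right answers. LocalMapper keeps pace with MCS, so I cannot blame learned mappers generally.

I will align with MCS, then apply rules, since specialists mark where a reaction starts.

1. I will set aside multistep entries, simultaneous transformations and chiral inversions, then standardise charges and tautomers.
2. I will detect glutathione first, because bond orders can shift, and mark the atom receiving its sulfur. For other pairs, I will compare heavy-atom counts and test subgraph containment.
3. If a larger metabolite contains the parent, I will mark atoms gaining a neighbour, using the carboxyl carbon for carnitine conjugates.
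4. If a smaller metabolite fits inside the parent, I will mark the departing carbon at the cut, or a departing heteroatom's retained neighbour. Ester hydrolysis takes the carbonyl carbon, or the phosphorus or sulfur in inorganic esters.
5. Everything else is complex. Oxidative dehalogenation takes the halogen-bearing carbon, epoxide hydrolysis both carbons, and lactone hydrolysis the carbonyl carbon. For matching skeletons, I will mark changed hydrogen counts or charges. Otherwise, I will loosen the MCS and mark changed environments.
6. I will add symmetry equivalents and record the rule used.

Complex cases get most of my review time. Support for the mapper ranking is limited, so I will also audit n = 1.96²p(1−p)/e² random entries, about 140 for expected accuracy p = 0.9 and margin e = 0.05. I will tally exact, partial and neighbour-only matches separately, searching the partial ones for parent atoms placed in added groups.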